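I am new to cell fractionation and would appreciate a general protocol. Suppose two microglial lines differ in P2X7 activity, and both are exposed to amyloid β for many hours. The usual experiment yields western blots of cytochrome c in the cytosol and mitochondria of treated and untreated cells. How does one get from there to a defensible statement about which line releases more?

Those bands are the end product of hours of movement. Cytochrome c passes from mitochondria into the cytosol, and in microglia some appears to travel onward in shed microvesicles, which are usually discarded with the medium. Loading seems to depend on P2X7, so lines can shed similar amounts of vesicles while exporting very different amounts of cytochrome c. Cytosolic signal, whether raw or expressed as a share of the cellular total, can therefore understate or reverse their difference.

Base your statement on what the mitochondria lost.

1. Retain every well's medium regardless of LDH results, because export needs no membrane rupture. Spin it for 10 minutes at 800 × g and 4°C, and pool the sedimented cells with the adherent ones.
2. Recover vesicles from the supernatant at 10,000 × g. Try 30 minutes first.
3. Lyse them and add a constant loading standard, for example 1 µg of carbonic anhydrase.
4. Count the cells, then separate cytosol from mitochondria with digitonin optimized for each line.
5. Blot cytochrome c in known cell equivalents of mitochondria (M), cytosol (C) and vesicles (V). Obtain m by dividing M by a marker that treatment does not alter, such as VDAC.
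6. Work out L = 100 × (1 − m_treated/m_untreated), always using the same line's untreated cells. This is the key number, because later export does not change it.
7. Present the difference in L between lines in percentage points, with its confidence interval over independent experiments, together with C and V.

Before calling L release, see whether the rises in C and V match the fall in M. When they do, the change in (C + V)/(M + C + V) with treatment should give the same ranking. When they don't, examine the leftover medium and use the term net depletion, since breakdown or slower synthesis may contribute.

Export has only limited, semiquantitative support, so your own vesicle lanes matter. Probe them for mitochondrial markers, as the pellet can include apoptotic bodies or whole mitochondria. Should every group have negligible cytochrome c outside the cells, you can use C/(C + M).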